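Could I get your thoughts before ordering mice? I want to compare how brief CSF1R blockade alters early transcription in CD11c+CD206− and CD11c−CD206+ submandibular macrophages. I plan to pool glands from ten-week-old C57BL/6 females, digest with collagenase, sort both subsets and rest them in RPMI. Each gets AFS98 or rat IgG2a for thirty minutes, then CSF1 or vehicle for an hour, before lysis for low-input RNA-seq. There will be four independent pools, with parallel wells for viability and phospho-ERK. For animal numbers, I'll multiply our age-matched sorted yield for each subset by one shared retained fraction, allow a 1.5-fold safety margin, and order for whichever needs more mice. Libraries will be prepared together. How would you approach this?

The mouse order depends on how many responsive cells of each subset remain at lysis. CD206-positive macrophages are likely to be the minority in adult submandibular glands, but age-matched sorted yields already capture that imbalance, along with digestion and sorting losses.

Could the treatment make a shared retained fraction misleading? It could if the mice received AFS98 for days before harvest, because the subsets might then be depleted to different degrees and untreated yields would no longer apply. Labs differ on that pattern, so such a regimen needs its own counts. Here, both subsets are sorted from untreated animals before any antibody is added. Exposure lasts only ninety minutes, which should change early transcription well before it changes cell numbers. The fraction therefore represents ordinary losses during resting and transfers, and the safety margin allows for modest differences between subsets.

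The comparison is also adequately controlled. Rat IgG2a accounts reasonably for Fc engagement, and the vehicle arms share the background of digestion-induced genes. The parallel wells will show whether each subset stays viable and responds to CSF1, while preparing libraries together limits batch effects.

Go ahead as planned. Apply the shared fraction to each age-matched yield, include the 1.5-fold margin, and order enough mice for the limiting subset to fill every treatment and parallel well in all four pools.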